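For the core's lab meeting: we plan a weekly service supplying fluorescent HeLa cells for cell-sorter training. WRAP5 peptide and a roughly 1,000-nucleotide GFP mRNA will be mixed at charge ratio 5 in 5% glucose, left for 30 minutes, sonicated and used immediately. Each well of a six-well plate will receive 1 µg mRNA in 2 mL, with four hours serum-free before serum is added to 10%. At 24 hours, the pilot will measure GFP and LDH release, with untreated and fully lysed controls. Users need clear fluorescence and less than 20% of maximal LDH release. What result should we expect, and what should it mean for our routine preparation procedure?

The dose sets the scale of the toxicity risk. One microgram of RNA contains about 3 nmol of phosphate, so charge ratio 5 requires about 15 nmol of positive charge. Taking WRAP5 from memory as carrying roughly five charges, this is 3 nmol of peptide, or 1.5 µM in the well. That is a modest concentration for an amphipathic delivery peptide, especially with some bound to RNA, so extensive lysis is unlikely. HeLa cells also tolerate four serum-free hours and a small addition of isotonic glucose.

Expression is less predictable. A microgram of capped, polyadenylated mRNA is ample for one well, and 24 hours suits GFP detection. Sonication could damage RNA, but here it follows complex formation, which should offer protection, and immediate use limits reaggregation. The serum-free period reduces nuclease exposure during uptake. Endosomal escape and release of a long RNA cannot be calculated from these facts, but the GFP measurement tests them directly.

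The LDH comparison depends on what else differs among wells. Serum contributes LDH, but this background subtracts out when controls receive the same medium. Because serum is added without a medium change, enzyme released early remains in the well. The denominator is more vulnerable. If transfection slows growth, untreated cells lysed at 24 hours will contain more LDH than the treated wells ever did. With HeLa doubling about daily, the discrepancy could approach twofold, enough to make a true 30% release appear acceptable. Lysing transfected wells for the maximum removes this bias at almost no cost.

The reasonable expectation is visible GFP with LDH release below 20%, although the brightness is an informed guess. The pilot should proceed as planned, with the fully lysed control taken from identically transfected wells. If both criteria are met, there is little risk in adopting the same preparation, including sonication and immediate use, as the weekly routine.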